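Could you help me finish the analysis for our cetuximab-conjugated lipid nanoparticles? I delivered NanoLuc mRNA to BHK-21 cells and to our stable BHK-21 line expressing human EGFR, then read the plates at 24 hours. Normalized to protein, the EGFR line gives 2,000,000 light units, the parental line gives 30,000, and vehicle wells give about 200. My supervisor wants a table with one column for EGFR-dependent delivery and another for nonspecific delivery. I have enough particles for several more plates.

The nonspecific column needs another experiment. BHK-21 cells come from hamster kidney and may carry EGFR that your particles recognize. Cetuximab misses mouse EGFR, but that does not exclude hamster binding, so some of those 30,000 units could be receptor-dependent.

1. Plate both lines in replicate for three treatments: vehicle, particles, and particles plus free cetuximab. The blocked parental wells are essential for interpreting your residual signal.
2. Add cetuximab an hour before the particles and maintain it throughout. Start near 80 µg/mL and titrate until more gives no further inhibition.
3. In each line, include an isotype antibody in place of the blocker, which should have no effect. Also include particles bearing an irrelevant antibody, whose signal the blocked wells should approach.
4. Read luminescence as before, normalize to protein, and subtract each line's own vehicle blank. Call the unblocked value U and the blocked value B.
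5. For each line, enter U − B as EGFR-dependent delivery and B as estimated nonspecific delivery. The dependent fraction is (U − B)/U. The engineered line's background comes from its own blocked wells.
6. Repeat on separate days. A consistently positive parental U − B suggests entry through hamster EGFR.
7. Stain parental cells with cetuximab. Staining would support that explanation, while confirmation takes knockdown or knockout.

Expect the engineered line's dependent value to barely move, since the parental signal is only 1.5% of its total. The nonspecific estimate could fall severalfold or more. Engineered minus parental tells you only what adding human EGFR gained.

Evidence for the hamster route is narrow and genetically unconfirmed, and lipid particles may have substantial nonspecific uptake. If blocking leaves parental cells unchanged and both lines have similar backgrounds, parental subtraction is fine. Until you know, label the parental signal "independent of human EGFR."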